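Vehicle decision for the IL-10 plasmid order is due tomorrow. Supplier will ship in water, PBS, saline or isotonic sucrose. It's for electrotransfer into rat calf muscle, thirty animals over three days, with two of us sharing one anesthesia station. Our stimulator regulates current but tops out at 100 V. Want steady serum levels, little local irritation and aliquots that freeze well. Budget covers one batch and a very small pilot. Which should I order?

Order it in sterile 0.9% saline, endotoxin-free, at 2 mg/mL. Saline is well tolerated in muscle, freezes well and matches most published rat protocols, which matters with such a small pilot. Its conductivity also helps your stimulator deliver the set current within 100 V.

PBS is a close second if you're following a protocol that uses it, although its pH can drop during freezing. Sucrose freezes well and strengthens the field at a set current by raising local resistance, but that gain can fade within minutes. You'd need to pulse immediately after injecting, when you're likeliest to hit 100 V, so I'd choose it only with settings already proven on your equipment. Water is hypotonic and irritating, so it would need salt added before use.

I'd start with 200 µg in 100 µL per rat. Thirty single doses take 6 mg, so 10 mg covers the pilot and syringe losses. Freeze single-session aliquots at −20 °C or below.

Use needle electrodes about 5 mm apart, since plates across a whole calf may need more voltage than you have. Straddle the injection site and give eight 20 ms pulses at 1 Hz, at a current that produces about 70 to 85 V. In two or three pilot rats, start near 50 mA, adjust from the voltage reading and confirm that the current holds throughout the train. If you hit the ceiling, check the contacts and insertion depth, then narrow the gap.

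Measure pilot serum IL-10 at baseline and around days 3, 7 and 14, and watch for swelling or limping. Expect a peak in roughly the first week followed by a decline, as persistence depends more on the promoter and immune response than on the vehicle. If levels are low, add a second injection site before raising the current, and order double now if you can afford that option.

For the main study, run ten rats a day with treatment groups mixed across days. Have one person inject and pulse at a fixed interval, say one minute with saline, while the other handles anesthesia, recovery and records.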